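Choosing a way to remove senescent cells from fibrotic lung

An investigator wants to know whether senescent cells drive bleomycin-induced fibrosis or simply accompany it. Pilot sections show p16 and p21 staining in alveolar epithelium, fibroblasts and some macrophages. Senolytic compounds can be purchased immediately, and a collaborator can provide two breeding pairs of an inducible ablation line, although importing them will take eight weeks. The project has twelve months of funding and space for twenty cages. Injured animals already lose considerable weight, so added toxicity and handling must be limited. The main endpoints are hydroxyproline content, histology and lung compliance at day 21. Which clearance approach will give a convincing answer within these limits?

Inducible ablation is the more convincing test, since senolytics can affect fibrosis independently of senescence. Import now and pilot drugs while breeding.

- Reserve about fourteen cages for the colony, expecting cohorts around months seven to nine.
- Pilot dasatinib (5 mg/kg) plus quercetin (50 mg/kg) orally on days 7, 12 and 17, with bleomycin titrated to limit weight loss. Navitoclax is the alternative, but risks bleeding.
- Begin ablation around days 7 to 10 to spare the initial injury. Use about twelve mice per injured group, with vehicle, drug-treated noncarrier and uninjured controls.
- Measure compliance, then split lobes for hydroxyproline and histology. Co-stain to establish which cells disappear, because p16-positive macrophages need not be senescent.

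If breeding lags at month five, agreement between both senolytic regimens is a reasonable, weaker fallback.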